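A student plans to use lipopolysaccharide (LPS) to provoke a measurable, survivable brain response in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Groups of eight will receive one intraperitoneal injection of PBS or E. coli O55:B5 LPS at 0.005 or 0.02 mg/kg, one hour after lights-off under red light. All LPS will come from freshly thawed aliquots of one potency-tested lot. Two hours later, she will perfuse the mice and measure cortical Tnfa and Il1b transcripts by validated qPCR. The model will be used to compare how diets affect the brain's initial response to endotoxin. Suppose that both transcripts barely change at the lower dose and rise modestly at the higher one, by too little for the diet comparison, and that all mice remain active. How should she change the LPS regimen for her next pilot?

A small rise in cortical Tnfa and Il1b can mean either that the stimulus was weak or that the measurement missed a strong response. Consider the second possibility. These transcripts come mainly from microglia and cells around the vessels, so RNA from the rest of the cortex dilutes them. However, the controls are diluted equally, and baseline expression is low, so strong induction should still give a large fold change. Blood leukocytes could contribute the same transcripts, but perfusion removes most of them.

Could she have sampled at the wrong time? Both genes are induced early, and two hours should fall within their rise or near its peak. Degraded LPS is unlikely with fresh aliquots of a potency-tested lot, and validated qPCR makes assay failure unlikely too. An occasional injection into the gut could produce a nonresponder, but would hardly weaken whole groups of eight.

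That leaves the dose. A 25 gram mouse given 0.02 mg/kg receives only half a microgram. Little LPS enters the brain, so the cortex responds largely through its vessels and circulating cytokines, and mice need far more endotoxin than humans do to mount a strong systemic response. Almost no change at the lower dose, a modest rise at the higher one and continued activity all fit the bottom of a dose-response curve.

How far can she go? Sensitivity varies with time of day, so doses used in daytime may not transfer exactly to her injection after lights-off. Even so, lethal doses in healthy young mice are generally around 10 mg/kg or more, which leaves considerable room. The nearer limit is saturation, since a maximal response could conceal differences between diets. Repeated injections would also be a poor way to gain signal, because they introduce tolerance or priming when she wants the initial response.

She should keep the single injection, the clock time and the two-hour collection, and test 0.1, 0.3 and 1 mg/kg against PBS. Some lethargy is expected, so she should monitor the mice against agreed humane endpoints. This range is very likely to give a clear, survivable response, and she should take forward the lowest dose that raises both transcripts enough for the diet comparison.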